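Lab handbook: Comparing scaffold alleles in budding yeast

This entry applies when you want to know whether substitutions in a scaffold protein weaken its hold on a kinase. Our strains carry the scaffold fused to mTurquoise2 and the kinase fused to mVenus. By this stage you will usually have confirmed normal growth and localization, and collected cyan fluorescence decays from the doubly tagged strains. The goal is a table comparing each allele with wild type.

1. Build a donor-only strain for every allele, leaving the kinase untagged. A distant substitution can be accompanied by a lifetime change that rivals FRET, even in a fully functional protein. How commonly this occurs is unknown.

2. Image each beside its doubly tagged counterpart in every session. Match the compartment and settings, since either can affect the reading.

3. Compare the donor-only lifetimes first. If one falls outside replicate scatter, verify the construct and take an emission spectrum, because altered emission means reassessing crosstalk, detection corrections and the Förster radius.

4. Compute E = 1 − τDA/τD from the amplitude-weighted lifetimes of the allele's doubly tagged (τDA) and donor-only (τD) strains. Borrowing the wild-type value understates FRET when the true baseline is longer and overstates it when shorter.

5. Measure expression and include a non-interacting pair, since acceptor abundance also affects quenching.

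6. Confirm binding changes by co-immunoprecipitation, because lower FRET alone does not prove dissociation.

Pool references only after showing that they differ by much less than the effect you seek.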